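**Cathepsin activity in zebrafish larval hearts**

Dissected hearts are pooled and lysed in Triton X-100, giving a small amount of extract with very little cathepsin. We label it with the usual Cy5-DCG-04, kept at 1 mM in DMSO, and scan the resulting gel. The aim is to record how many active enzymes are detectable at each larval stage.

These samples combine scarce targets with lysed cells, so the probe's ethyl ester offers no permeability benefit and can produce mostly nonspecific bands.

1. Mix 1 µl stock, 8 µl water and 1 µl 100 mM NaOH to release the more selective free acid.
2. Wait one hour in darkness. Longer exposure can damage epoxide and dye.
3. Add 0.5 µl per 50 µl reducing lysate at pH 5.5, whose buffer absorbs the base, and label for an hour.
4. Include untreated probe and E-64 controls, since the gain is unproven here. Score only competed bands.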